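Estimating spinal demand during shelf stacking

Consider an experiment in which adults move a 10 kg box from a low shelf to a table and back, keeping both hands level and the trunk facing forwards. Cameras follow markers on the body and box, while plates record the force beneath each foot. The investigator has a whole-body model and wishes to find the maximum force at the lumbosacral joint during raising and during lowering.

Each hand is conventionally assigned F = −(m/2)(a − g), where m is box mass, a is box acceleration and g is the gravity vector. This works well in midair. Near either end, however, the furniture supports some of the load that the equation assigns to the person. Spinal peaks commonly fall here, and may emerge up to about 25% too high and drawn towards pickup or placement.

Locate those two events from the box's height, divide the interval into quarters, and read the early and late peaks separately. Regard any in the outer quarters as unconfirmed. Then examine the vertical pelvis residual, the fictitious force that balances the model. Its peak and root-mean-square should each be under 5% of the corresponding value for net external force. Give priority to the peak, since averaging dilutes short errors.

Where the maximum matters, replace the modelled box with loads measured at instrumented handles. Mid-phase values, although sounder, are no substitute. Findings are limited and differ among laboratories, so test your own arrangement instead of applying a fixed correction.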